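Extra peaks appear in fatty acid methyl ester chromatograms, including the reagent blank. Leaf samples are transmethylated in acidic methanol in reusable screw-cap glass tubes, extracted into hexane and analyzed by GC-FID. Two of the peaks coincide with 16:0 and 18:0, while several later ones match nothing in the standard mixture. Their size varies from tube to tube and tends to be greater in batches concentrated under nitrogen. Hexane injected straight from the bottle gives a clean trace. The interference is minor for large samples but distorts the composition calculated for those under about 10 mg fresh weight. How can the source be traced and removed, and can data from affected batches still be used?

The likeliest source is the tubes and caps: residual lipid, detergent or fingerprints supply 16:0 and 18:0, while hot acidic methanol leaches additives from liners. Plastic nitrogen tubing may add late peaks, although evaporation also concentrates existing contaminants, so the hexane is not yet cleared.

Run these blanks in triplicate, at the same final volume:

1. Compare full blanks in old tubes with new tubes and new PTFE-lined caps. If only the old ones are dirty, replace the caps, solvent-rinse the glass and bake it at 450°C for four hours.
2. Evaporate hexane in clean glass, with and without the nitrogen manifold. Peaks only with the manifold call for cleaned needles, PTFE or metal tubing and a hydrocarbon trap. Peaks in both implicate the hexane.
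3. If full blanks remain dirty, replace each reagent in turn and eliminate plastic tips. GC-MS can identify persistent peaks, with m/z 149 suggesting phthalates.

Large samples are usable where the highest blank is below about 5% of each affected peak. Exclude the unknowns from totals, and subtract batch blanks as absolute amounts, using the internal standard, only where they are consistent. Repeat the small samples, or report only their unaffected fatty acids per unit weight, since false 16:0 and 18:0 distort every mol% value. Extracting repeats into 100 to 200 µL hexane can avoid evaporation altogether.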